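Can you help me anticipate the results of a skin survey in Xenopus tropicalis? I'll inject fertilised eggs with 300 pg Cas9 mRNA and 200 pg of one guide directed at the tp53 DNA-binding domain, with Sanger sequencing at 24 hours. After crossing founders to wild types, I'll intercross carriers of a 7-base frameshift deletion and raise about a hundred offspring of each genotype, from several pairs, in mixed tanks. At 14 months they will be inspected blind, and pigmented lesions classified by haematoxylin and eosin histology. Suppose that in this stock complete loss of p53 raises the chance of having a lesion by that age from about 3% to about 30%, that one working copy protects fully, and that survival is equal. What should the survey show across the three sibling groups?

Your prediction depends on whether the deletion is a true null and whether anything else travels with it. X. tropicalis is diploid, so there is no second homeologue to compensate. A 7-base frameshift within the DNA-binding domain should destroy that domain and remove the downstream tetramerisation region. That makes residual activity or dominant interference in heterozygotes unlikely. Founder mosaicism no longer matters once you are breeding from confirmed carriers.

Cas9 could have introduced an off-target mutation that causes lesions. However, an unlinked mutation would segregate independently of tp53 and be shared about equally among the three sibling groups. It might raise the background in a family, but would not produce an excess confined to tp53 homozygotes. To mimic that, it would have to lie close to tp53, sit on the same chromosome copy as the deletion and have a large recessive effect on skin lesions. With one guide and ten chromosome pairs, that combination is improbable. Mixed tanks likewise spread environmental effects across genotypes, and equal survival means affected animals won't be selectively lost before inspection.

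You should therefore see about 3 animals with lesions per hundred wild types, about 3 per hundred heterozygotes and about 30 per hundred homozygous mutants. As rough sampling ranges, expect 0 to 7 in each of the first two groups and 21 to 39 in the last. The homozygotes should stand out clearly, with about tenfold higher prevalence, although the exact ratio will be imprecise because the control counts are small. Heterozygotes should be indistinguishable from wild types, and most homozygotes will still be free of lesions. Histology will tell you whether the lesions are benign or invasive, which the prevalence figures alone don't predict.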